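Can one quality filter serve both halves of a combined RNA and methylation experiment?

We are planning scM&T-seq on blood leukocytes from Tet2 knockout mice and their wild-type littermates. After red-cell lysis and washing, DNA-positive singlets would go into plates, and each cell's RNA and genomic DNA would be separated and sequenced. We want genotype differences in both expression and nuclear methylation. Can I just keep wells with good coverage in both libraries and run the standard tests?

That works for the methylation half, but the RNA half needs a look at globin. Haemoglobin transcripts can persist through lysis, washing and singlet sorting. Something like two in five wells that pass quality control may have them, though it is unclear how typical that figure is. A coverage filter will not reliably catch them, and a large globin share could distort your genotype comparison. Nuclear methylation calls need no such correction, because enucleated red cells and loose RNA bring no nuclear DNA.

When you lay out the plates, include wells that get no cell. Once you have RNA counts, calculate log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and average the four values within each well. Also tabulate raw globin counts and their fraction of the total, since detection alone may mean very little. Graph these against genotype, animal and plate to expose confounding.

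Next, read the controls. If empty wells have about as much globin as occupied ones, apply background correction and clean up the handling. Empty wells without globin do not rule out free RNA delivered with a cell. If large amounts appear in only some occupied wells, a Ter119 exclusion gate is the first thing to try in a later sort, although it has not been shown to help.

With negligible globin, or only a few affected wells, go ahead as you proposed. If it is common and substantial, resist deleting the positives, which under your shared filter would also throw away good methylomes. The broad leukocyte types still separate in their expected proportions with those wells included. Require only a clear leukocyte identity and adequate depth outside the globin genes.

Then turn the score into a covariate. Use tiers if its histogram has troughs to cut at, without interpreting them as red-cell counts, and otherwise leave it continuous. How much this improves matters is an open question, so run the expression test both with and without it. Report the genotype effects that agree across those runs and hold in globin-free wells.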